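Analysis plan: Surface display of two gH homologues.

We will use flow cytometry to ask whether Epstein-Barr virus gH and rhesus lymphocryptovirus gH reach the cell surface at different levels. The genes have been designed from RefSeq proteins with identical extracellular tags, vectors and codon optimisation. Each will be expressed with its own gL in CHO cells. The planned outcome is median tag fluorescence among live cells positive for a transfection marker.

Verify both proteins, residue by residue, against independently sequenced genomes before attributing any fluorescence difference to species. The rhesus RefSeq entry contains a probable assembly error near residue 614 that retains the reading frame, eliminates a cysteine and sharply lowers expression. Neither high identity nor matched vectors protect against it, and cytometry would simply register dim cells.

We will align the reference and resequenced proteins, preferably from the same strain, with several homologues. Wherever mismatches adjoin a gap, a conserved cysteine vanishes or a proline appears, we will inspect the native DNA. The primary comparison will use the versions that both independent reads and conservation support.

The RefSeq rhesus construct will run alongside as a control, differing only in the disputed segment. We will compare background-subtracted medians using identical gates and unsaturated detector settings. Recovery after correction will assign that deficit to the segment. Its size at the cell surface is unknown and must be measured. Any remaining gap will prompt checks of transfection, gL and solubility before a biological interpretation.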